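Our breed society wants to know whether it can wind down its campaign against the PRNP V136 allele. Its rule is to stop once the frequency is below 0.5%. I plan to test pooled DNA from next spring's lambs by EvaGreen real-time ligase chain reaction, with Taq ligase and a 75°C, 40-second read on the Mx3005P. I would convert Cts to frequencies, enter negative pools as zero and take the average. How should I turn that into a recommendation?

Your recommendation will hinge on what a negative pool could conceal. With a 40-second read, it can conceal about three times as much V136 as with a 30-second read, because background from wild-type DNA rises some two cycles earlier. Calibration efficiency remains normal, so averaging in zeros could end the campaign prematurely with nothing looking amiss.

First, reset the hold to 30 seconds.

Second, establish the limits at that timing. Obtain a and b by fitting standards to Ct = a + b × log10(frequency), and obtain the Ct mean m and standard deviation s from about 25 wild-type samples. The expression 10^((m − k × s − a)/b) gives detection at k = 3 and quantification at k = 10. Confirm that known genomic mixtures read correctly.

Third, replace the zeros with ranges. Undetected pools lie between zero and the detection limit, and detected but unquantifiable pools lie between the two limits. Calculate lower and upper averages across all pools, weighted by lamb numbers.

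Recommend stopping if the upper average, allowing for sampling error, is under 0.5%. Otherwise, recommend another season.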